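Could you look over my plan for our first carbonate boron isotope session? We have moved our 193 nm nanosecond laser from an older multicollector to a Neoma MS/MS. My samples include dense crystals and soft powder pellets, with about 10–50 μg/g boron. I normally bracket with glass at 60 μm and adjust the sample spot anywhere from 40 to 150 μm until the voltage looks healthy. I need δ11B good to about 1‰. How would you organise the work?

The biggest change I would make is to stop adjusting the sample spot independently of the glass. On your new system, expect carbonates to read too high once their beam exceeds the standard's. Your old instrument may have read low in that situation, as plasma-loading models predict, but that experience does not carry over. Nor does the habit of equalising ablated mass. Give a soft pellet the full diameter even if it ablates at double the rate of glass.

Begin with a clean skimmer cone, and clean it again between sessions, because deposits introduce a separate bias.

Set the spot on your 10 μg/g material. Aim for around 40 mV of 11B on 10^11 Ω amplifiers, which is normally enough for precision under 1‰. A sensible starting range is 50–80 μm at 4.5 J/cm² and 12 Hz.

Copy that diameter, fluence, repetition rate and ablation mode to every sample and to the glass, allowing at most 10 μm of difference. Should you need more signal, widen both beams together and verify accuracy again.

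Next, find out how large the effect is in your lab, while the instrument is steady enough to distinguish shifts smaller than 1‰. With the glass spot unchanged, take triplicates on a homogeneous carbonate using narrower, identical and wider spots. Work out bias(d) = δ11B(d) − δ11B(matched diameter) and plot it against the area ratio, (d/d_standard)². Ratios below one should be noisier but about level, while those above one should trend upwards. Do the same with transects to see whether down-hole fractionation contributes.

Then assess accuracy using secondary standards that cover your crystals and pellets in texture and B/Ca. Subtract accepted from measured values. Proceed if the differences fall within combined uncertainty and follow neither signal nor B/Ca.

Please do not turn the plot into a blanket correction. Support for the trend is still limited, its cause is unsettled, and the slope differs among materials and modes. Establish its sign and size afresh with any other tuning, laser or spectrometer, particularly one lacking a pre-cell filter.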